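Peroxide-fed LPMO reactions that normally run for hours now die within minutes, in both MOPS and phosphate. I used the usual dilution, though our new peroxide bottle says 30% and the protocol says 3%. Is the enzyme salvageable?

The enzyme in those reactions is probably lost, but your unexposed stock should be fine. The usual dilution of a 30% bottle delivers about eleven times the intended peroxide. That excess oxidizes the active-site histidines, and neither copper nor more reductant will reverse the damage.

1. Dilute 1 mL of the new peroxide to 11 mL with water to replace the 3% stock, and label it clearly. The two strengths are roughly 9.8 M and 0.88 M.
2. Check a further 100-fold dilution at 240 nm in a quartz cuvette. Using 43.6 per molar per centimeter, expect an absorbance near 0.39 over 1 cm.
3. Restart with fresh enzyme, substrate and reductant. Let the enzyme bind for 15 to 30 minutes before adding reductant and starting the feed, because bound enzyme is better protected.

If a stalled reaction is valuable, stop the feed, clear the peroxide with a trace of catalase and test an aliquot with fresh reductant. Renewed product formation means that some enzyme survived and the reductant had run out. Otherwise it needs fresh LPMO, and you should wash the solids first, since leftover catalase will compete for your feed.

Should the corrected reactions still die early, halve the feed rate and try another enzyme aliquot. The old bottle may have weakened with age, leaving your protocol tuned to less than 3%.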